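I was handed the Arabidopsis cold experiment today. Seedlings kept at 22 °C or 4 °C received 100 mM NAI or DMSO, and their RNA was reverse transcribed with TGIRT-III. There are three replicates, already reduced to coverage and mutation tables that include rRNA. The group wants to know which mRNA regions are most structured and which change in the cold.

My instinct is to trust adenine to light up whenever it is unpaired. With this reagent and enzyme, though, it may respond least, and one shared scale would make A-rich regions look overly structured. That expectation has thin support, so I need to measure the gap.

I'll require 1,000 reads in both libraries and plot cumulative treated and control rates by base at each temperature. Using unnormalized treated minus control rates, I'll divide adenine's mean by that of the remaining bases and see whether replicates agree.

Could low values be real pairing? Accessible, unpaired rRNA adenines will help me decide, because weakness there implicates the assay. If they still stand above paired adenines, I'll try scaling each base separately. If they don't, I'll drop adenine's folding constraints. Either change must improve agreement with the known rRNA structure.

For the cold response, I'll smooth position-matched log2 reactivity ratios over 10 nucleotides. For ranking regions, I'll use 50-nucleotide windows with and without adenines, since averaging leaves composition bias intact.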